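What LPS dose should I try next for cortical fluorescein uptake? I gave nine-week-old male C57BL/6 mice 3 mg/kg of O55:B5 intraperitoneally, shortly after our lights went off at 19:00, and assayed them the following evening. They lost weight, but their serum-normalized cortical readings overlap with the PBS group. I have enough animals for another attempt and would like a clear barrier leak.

Go down to 2 mg/kg and give it twice. Inject intraperitoneally at 20:00 under red light on consecutive nights, then measure uptake 24 hours after dose two. Expect more consistent leak with very few deaths, if any. Pushing your single injection to 5 mg/kg may produce some leak, but it also kills mice, and there may be no workable dose in between. This does not necessarily transfer to every lab, as reports are mixed, so first check survival and leak in a few animals alongside PBS controls injected at the same hour.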